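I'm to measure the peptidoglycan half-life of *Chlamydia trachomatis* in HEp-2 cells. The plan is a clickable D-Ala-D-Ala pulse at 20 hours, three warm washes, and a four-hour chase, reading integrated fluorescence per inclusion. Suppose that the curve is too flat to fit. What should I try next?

I'd be extracting a rate from a level, and a level stays put whenever gains match losses, however large both are. Macrophage counts in an inflamed mouse abdomen can look normal despite defective migration, possibly because entry and exit slow together.

My gains would come from probe retained after washing, making a short-lived wall seem permanent. *Chlamydia* keeps incorporating it even against excess unlabeled dipeptide, so competition won't rescue me.

I'll chase in 125 µM MP265, after confirming that it prevents labeling, alongside vehicle. I'll fix at 0, 5, 15, 30, 45 and 60 minutes, exclude lysis, and report the half-life during synthesis arrest. In spare wells I'll wash out the inhibitor after an hour and look for label returning, without new probe, 30 and 60 minutes later.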